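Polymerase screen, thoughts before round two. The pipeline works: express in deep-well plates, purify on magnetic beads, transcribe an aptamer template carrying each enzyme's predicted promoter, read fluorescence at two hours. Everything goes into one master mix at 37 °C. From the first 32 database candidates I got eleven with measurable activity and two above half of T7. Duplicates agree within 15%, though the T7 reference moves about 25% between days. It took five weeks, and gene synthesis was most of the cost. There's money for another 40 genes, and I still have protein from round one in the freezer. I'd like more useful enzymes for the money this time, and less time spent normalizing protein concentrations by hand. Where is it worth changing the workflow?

I'd rescreen the frozen proteins before ordering genes. One mix at 37 °C finds enzymes that like T7's conditions, and a wrong promoter prediction looks just like a dead enzyme. Vary pH first, because some phage polymerases peak sharply near 6.5 and look severalfold weaker even at 7.0. How many do is unknown, so run all 32 and T7 in 40 mM MES at pH 6.5 and HEPES at 7.5, checking pH with NTPs and magnesium present. Titrate weak but active enzymes from pH 6 to 9 in half units before dropping them.

Next try 25, 30 and 37 °C at two or three magnesium levels, reading in a common neutral dye buffer at one temperature because aptamer folding changes too. Give inactive but soluble proteins two or three alternative promoters from their own genomes, using cheap oligo templates. Retest the two best first to check that they survived freezing.

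Then spend the gene money in two batches. Put about 25 into relatives of your best hits and rescued enzymes, at perhaps 60 to 90% identity, favouring genomes with clear repeated promoter motifs. Let those results guide the remaining 15, keeping a few for unexplored families. Gene fragments cloned in-house may cut the price, though at this length allow for assembly and sequencing.

Stop normalizing before the first assay. Use a fixed eluate volume at two dilutions, measure protein with a plate Bradford, and divide afterwards. Within one buffer, read kinetically if possible, since initial rates compare better than a two-hour endpoint. Hand-normalize only the finalists.

Your duplicates are fine, and the daily drift is manageable if you report everything against single-use T7 aliquots on each plate. Before calling a hit useful, check its product from a realistic long template on a denaturing gel.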